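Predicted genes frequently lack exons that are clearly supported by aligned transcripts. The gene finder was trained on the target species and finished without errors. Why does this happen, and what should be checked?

Most likely the gene finder isn't using the transcripts when it predicts. Training only teaches it what a typical gene looks like, so it can still skip short exons or those with weak splice sites unless the alignments are supplied as hints. Check that hints were loaded, that their sequence names match the assembly, and that they carry enough weight. In AUGUSTUS, this means supplying both a hints file and an extrinsic configuration that recognises your source labels. For a predictor run without hints, add the evidence afterwards with EVidenceModeler or PASA.

Next, check whether the exons are coding. Many finders report only the coding sequence of one isoform, so absent UTRs and alternative exons are expected, and a PASA update can add them. An exon that maintains the reading frame, appears in the dominant transcript and aligns to related proteins is a real miss.

Masking is the next suspect, since exons replaced by Ns cannot be predicted. Use soft masking, and remove host gene families from the repeat library. Training can also be responsible if the genes were few, incomplete or mostly single-exon, or if their flanks contained unannotated genes that were learned as noncoding. In that case, retrain on at least several hundred complete, nonredundant models with clean flanks. SNAP can lose exon accuracy with longer training flanks, so if that is your finder, compare 250, 500 and 1,000 bases on held-out genes.

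The quickest way to separate these is to view about twenty affected loci alongside the transcripts, proteins and repeats. Missing ends outside the reading frame suggest UTRs, overlap with repeats suggests masking, and skipped short internal exons suggest absent or weak hints. Poor sensitivity on held-out genes points to training. At isolated stubborn loci, look for noncanonical splice sites or an assembly error causing a frameshift.

Test the fix on one scaffold, watching specificity as well as sensitivity. If well-supported exons still go missing, use the transcript-derived models at those loci and keep the predictions for genes without coverage.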